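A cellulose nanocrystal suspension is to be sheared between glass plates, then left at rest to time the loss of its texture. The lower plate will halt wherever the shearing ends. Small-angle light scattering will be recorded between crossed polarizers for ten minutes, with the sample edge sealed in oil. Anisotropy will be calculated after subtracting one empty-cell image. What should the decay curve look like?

Model answer: Drying would be the usual concern, but the oil seal deals with that. More important is that the light crosses a component whose position differs between reference and measurement. Whatever that component adds in its new position survives subtraction and gets credited to the specimen.

Here the plate can stop with a streak-producing patch in the beam. The sample's anisotropy should fall as it relaxes, but the glass contribution will persist. The curve may therefore level off too high, suggesting permanent alignment, and the plateau may vary between runs.

Fixtures and optics can produce narrow streaks perpendicular to flow even between crossed polarizers, and one blank can miss them. Record sample-free images at several lower-plate angles, including the stopping positions, with the run's optical settings. If streaks appear, clean and remeasure. Mask those that remain, using the same sectors throughout, and calculate the decay with the masked pixels treated as missing.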